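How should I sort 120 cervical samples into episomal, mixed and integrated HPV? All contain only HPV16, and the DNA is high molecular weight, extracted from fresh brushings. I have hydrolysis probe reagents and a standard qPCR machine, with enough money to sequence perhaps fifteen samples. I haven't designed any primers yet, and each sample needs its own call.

Best answer: You need one label, “integrated”, to cover many physically different molecules. If the test recognises just some of them, the others get silently counted as negative. Microscopists meet this with the lectin IB4, which lights up round microglia in mixed brain cultures but can leave branched ones uncounted.

Your variants are the different places where the viral circle opens. A qPCR product disappears only if a break or deletion interrupts it, so the customary 100-base E2 target would probably miss one integration in four or more, and you would call those samples episomal.

Your DNA is good enough to inspect nearly the whole stretch. Design five amplicons of about 1–2 kb across E1, E2, E4/E5, L2 and L1, plus an E6/E7 reference. Keep lengths similar and gaps small. Run them separately with extended elongation and individual standard curves.

Take the lowest tile-to-reference ratio. Start with below 0.1 as integrated, 0.1–0.9 as mixed, and above 0.9 as presumed episomal, checking that upper limit on intact controls. You should catch about nine in ten integrations, though fewer at high viral loads. Use your fifteen sequencing slots to see whether junctions match the depleted tiles.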